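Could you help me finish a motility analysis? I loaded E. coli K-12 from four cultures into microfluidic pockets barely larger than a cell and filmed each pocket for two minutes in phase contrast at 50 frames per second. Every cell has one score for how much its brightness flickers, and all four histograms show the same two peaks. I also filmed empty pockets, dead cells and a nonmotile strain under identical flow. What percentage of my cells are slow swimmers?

The lower peak's area may overstate that percentage. Tightly confined swimmers can alternate between vigorous motion and long lulls, and every replicate would mislabel those filmed mostly during a lull.

Go back to each pocket's mean intensity trace. In a sliding 5-second window, calculate M = SD(window)/SD(empty pocket). Pool these values, weighting cells equally and keeping even those that resemble your controls. If two modes appear, fit two Gaussians and put the threshold where their weighted densities cross. Otherwise, report the distribution.

Now plot individual traces to see whether cells visit both levels, and find q, each cell's fraction of windows below threshold. Report persistently slow (q above 0.9), persistently fast (below 0.1) and switching fractions, with the observation time. Those cutoffs are untested, so vary them and the window. Give mean q separately as time spent slow, and say how many persistently slow cells match nonmotile controls.

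The bias has no established size, so compare against your original estimate. Finally, truncate the videos. If the persistently slow fraction is still falling at two minutes, call it an upper bound and film longer.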